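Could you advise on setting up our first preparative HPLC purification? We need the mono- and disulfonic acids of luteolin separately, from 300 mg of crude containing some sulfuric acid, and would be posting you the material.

I'd use reversed phase on a C18 column that tolerates highly aqueous eluent, with a volatile buffer. As an AI I can't receive or run samples, so the material would need to go to your own instrument, a university facility or a contract purification lab, but here is a starting method for any of them.

Deal with the sulfuric acid now, before storing or posting. Sulfonation is reversible, and in an acidic crude a hydroxyl-rich disulfonic acid can revert to the monosulfonic acid within hours at room temperature, though luteolin's rate is uncertain. Dissolve the crude in cold water and bring it to pH 4 to 5 with ammonium bicarbonate, avoiding alkali because luteolin oxidizes readily there. Freeze-dry it for shipping, and check by a fresh NMR or LC-MS that the disulfonate is still there. The ammonium sulfate will elute at the solvent front.

Scout on an analytical column with the same packing, using 20 mM ammonium formate at about pH 3.5 against acetonitrile. Hold at 3% acetonitrile for three minutes, ramp to 40% over 25 minutes, then wash at 80%, monitoring at 254 and 350 nm. Expect the disulfonate first, then the monosulfonate, then luteolin. Confirm by negative ion LC-MS, as positional isomers may give extra peaks.

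For a 21 mm bore, 5 µm column, run at about 20 mL/min. Dissolve the crude in starting eluent at 10 to 20 mg/mL and filter. Inject 10 mg first, then 30 to 50 mg per run if resolution holds. Keep everything, including the front, until you have checked the fractions. If the disulfonate barely retains, try a phenyl-hexyl column, or triethylammonium acetate as the buffer, which retains sulfonates well but lingers in the system.

Pool the clean fractions, remove acetonitrile below 35 °C and freeze-dry two or three times from water to clear the buffer. This gives ammonium salts, which are the better form for storage. If you need the free acids, pass each through a strongly acidic cation exchange resin shortly before use, keeping the disulfonic acid cold and dilute. Tell any outside lab the purity and salt form you need, and keep 10 mg of the neutralized crude back as a reference.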